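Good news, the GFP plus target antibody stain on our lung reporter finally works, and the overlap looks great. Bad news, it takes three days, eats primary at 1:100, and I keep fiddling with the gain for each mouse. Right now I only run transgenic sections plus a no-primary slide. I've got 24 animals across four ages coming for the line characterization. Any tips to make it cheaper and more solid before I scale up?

The biggest gains will come from fixing your imaging settings and checking that the overlap is real, which a no-primary slide can't establish. I'd do one pilot before touching the cohort:

1. Add a nontransgenic lung with the full stain, plus transgenic sections with each primary alone and both secondaries. These expose nonspecific anti-GFP binding, bleed-through and cross-reactivity. Include unstained old lung, since elastin and macrophages autofluoresce. Also compare the target pattern between genotypes. If it shifts to trace GFP exactly in transgenics, the antibody may be binding native residues left fused to GFP, making overlap automatic. In that case, sequence the junction, check it against the immunogen and, if they overlap, use an antibody against another region.
2. Titrate the primary at 1:100, 1:200, 1:400 and 1:800, and pick the most dilute with clean separation in nontransgenic lung. A hydrophobic pen ring and humid chamber let you use 30 to 50 µl per section.
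3. Try a two-day version alongside your current one, with an hour of blocking, both primaries overnight at 4°C and secondaries for an hour at room temperature. This usually suffices for thin sections.
4. Set laser power, gain and exposure just below saturation on your brightest sample, then lock them. Acquire channels sequentially, with the target in far-red if possible.
5. Standardize inflation and fixation time, since variation there may explain your gain fiddling.

Then stain three batches of eight, each with two animals per age and a section from the same reference block. Reserve enough of one antibody lot for everything. Count blind, and report per mouse both the fraction of GFP cells with target and the reverse.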